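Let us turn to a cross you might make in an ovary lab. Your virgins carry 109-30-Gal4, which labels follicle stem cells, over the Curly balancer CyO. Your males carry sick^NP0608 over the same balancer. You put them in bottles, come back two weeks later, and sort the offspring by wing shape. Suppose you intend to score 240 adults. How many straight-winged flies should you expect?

Most of you will say eighty, having remembered that CyO homozygotes die. The answer is about zero. This driver is inserted in *sickie*, or *sick*, and it fails to complement the lethal NP0608 allele. Write it into your Punnett square as a *sick* mutation, and you will see that the straight-winged box is lethal too. Rare escapers have not been ruled out, but you cannot plan around them. So always find your driver's host gene and test complementation in a small cross before you calculate a yield.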